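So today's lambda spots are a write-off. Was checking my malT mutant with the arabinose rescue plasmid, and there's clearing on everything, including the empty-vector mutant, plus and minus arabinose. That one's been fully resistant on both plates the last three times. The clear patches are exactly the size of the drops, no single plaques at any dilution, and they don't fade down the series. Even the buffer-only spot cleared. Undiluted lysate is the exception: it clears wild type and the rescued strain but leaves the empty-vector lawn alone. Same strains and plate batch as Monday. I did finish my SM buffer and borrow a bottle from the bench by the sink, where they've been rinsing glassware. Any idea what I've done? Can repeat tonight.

The borrowed buffer is almost certainly the culprit, probably through detergent or bleach from the sink, or because it isn't SM at all. Everything containing it cleared, including the buffer-only spot, while undiluted lysate behaved properly. Phage contamination would tend to spare the resistant mutant, so this looks like chemical killing, and your strains and lysate seem fine.

For tonight:

1. Set that bottle aside, warn its owner and discard today's dilutions.
2. Make fresh SM in clean glassware or sterile plastic, using 50 mM Tris-HCl at pH 7.5, 100 mM NaCl and 8 mM MgSO4. If time is short, sterile LB with 10 mM MgSO4 works well.
3. Make a new series from the original lysate and spot 5 µl on the same strains, with and without arabinose, letting the drops dry before incubating.
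4. Spot the new and borrowed buffers alone on each lawn, well apart. Clearing by only the borrowed one confirms the cause.

You should get single plaques at high dilutions on wild type and the induced rescue, and nothing on the empty-vector mutant. If the fresh buffer also clears, change the tubes, tips and water next. Today's undiluted spots are still worth photographing, since they agree with rescue, though you'll need the single plaques to measure its efficiency.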